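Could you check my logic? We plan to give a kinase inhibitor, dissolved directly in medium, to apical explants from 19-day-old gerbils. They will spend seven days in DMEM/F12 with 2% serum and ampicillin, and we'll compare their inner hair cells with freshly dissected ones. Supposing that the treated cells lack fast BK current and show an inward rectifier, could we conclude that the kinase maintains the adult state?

Solvent toxicity would be most people's first objection, but you aren't using a solvent. What troubles me is that only one group leaves its natural environment for a week. When maturity has to be actively sustained, losing the sustaining input can look exactly like the effect of a treatment.

Inner hair cells rely on a standing depolarisation through their transducer channels, and the roughly 1.1 mM calcium in your medium closes most of them. You would be crediting the inhibitor with something that untreated cultures do too, so that conclusion wouldn't follow.

Expect drug-free cells to remain recordable, but to lose fast BK by about day 5 and develop around 100 pA of immature inward rectifier by day 8. Treat those figures as approximate. To leave the inhibitor something to act on, hold free calcium near an endolymph-like 40 µM with roughly 2.2 mM HEDTA, verified for your medium. This increases resting transducer current and helps retain BK. Run treated and untreated explants in that medium for the same seven days, keep the fresh group as a reference, and judge the inhibitor by the difference between the two cultures.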